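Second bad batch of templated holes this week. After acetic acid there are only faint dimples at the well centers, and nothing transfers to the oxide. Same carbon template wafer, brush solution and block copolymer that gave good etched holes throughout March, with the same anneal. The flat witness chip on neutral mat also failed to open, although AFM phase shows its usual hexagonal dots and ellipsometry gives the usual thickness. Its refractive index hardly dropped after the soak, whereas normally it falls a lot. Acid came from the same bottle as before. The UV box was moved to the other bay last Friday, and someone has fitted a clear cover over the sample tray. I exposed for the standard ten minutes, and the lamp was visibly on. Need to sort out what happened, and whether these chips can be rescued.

The new cover is very probably blocking the deep UV. Most clear plastics and ordinary glass absorb 254 nm while passing the lamp's visible glow. Your witness shows that the polymer still assembles normally, and the unchanged index says that the PMMA stayed in the film, as you'd expect if it was never broken down. The faint dimples fit slight swelling and rearrangement in the acid.

To confirm, expose two witness pieces for ten minutes, one under the cover and one without it, then soak both and measure the index. A UVC meter at the sample position is quicker still. Ask why the cover was fitted before removing it, and keep the box's shielding and interlock intact. If the tray needs a cover, use UV-grade fused silica.

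If the uncovered piece also fails, check whether the move changed the lamp distance, or whether the tube was damaged or swapped for a longer-wavelength one. Let it warm up, run 10, 20 and 40 minute exposures, and replace the tube if the output is low. I'd only try fresh acid once the dose is confirmed.

The chips that have only seen acid are very likely recoverable. Rinse and dry them, expose properly, and repeat the usual soak and rinse. Try the failed witness first, looking for the normal index drop, then take one templated chip through the oxide etch before committing the rest. I wouldn't reanneal by default, since the domains should still be in place.

Chips that have been through the etch are less certain, because the plasma will have thinned and crosslinked the polymer. Check what remains and try one. If it won't open, solvent stripping and recoating may work, but ashing would attack your carbon template, so fresh chips may be quicker.

If the lamp can't be fixed soon, a calibrated oxygen or argon/oxygen RIE will remove PMMA, at some cost in PS thickness. From now on, check the witness index before etching each batch.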